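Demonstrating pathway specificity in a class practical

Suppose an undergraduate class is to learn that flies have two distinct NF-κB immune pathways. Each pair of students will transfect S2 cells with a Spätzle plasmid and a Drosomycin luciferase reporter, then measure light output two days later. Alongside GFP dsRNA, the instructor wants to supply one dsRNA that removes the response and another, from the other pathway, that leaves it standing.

Most instructors would reach for Relish, the Imd pathway's NF-κB factor, as the knockdown that does nothing. There is, however, an S2 stock in which Relish silencing reduces this Spätzle response although Imd silencing leaves it unchanged. Students using similar cells could wrongly conclude that Spätzle signals through Imd.

The outcome varies among laboratories, so compare Relish with GFP dsRNA in the teaching stock before term, confirming that both the Relish and Imd knockdowns work. Supply the class with MyD88 dsRNA to block the response and Imd dsRNA to spare it.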